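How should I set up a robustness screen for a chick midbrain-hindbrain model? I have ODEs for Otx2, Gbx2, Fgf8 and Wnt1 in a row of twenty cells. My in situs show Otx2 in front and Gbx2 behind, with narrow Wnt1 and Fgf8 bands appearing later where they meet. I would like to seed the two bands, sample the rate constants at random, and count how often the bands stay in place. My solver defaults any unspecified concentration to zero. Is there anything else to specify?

Yes, you need starting levels for Otx2 and Gbx2, calculated separately for each parameter set. Both are present before the bands appear and help to confine them. With the default, the signals act while these regulators are still accumulating. A multistable network can remember that brief artificial episode permanently, so you would reject parameters that can maintain the boundary.

1. Use your expression data to list everything present before the bands, including the Otx2 and Gbx2 mRNAs and proteins.
2. Isolate those equations in a single cell, with the later signals off. Insert the current parameters, set every derivative to zero, and call a root finder. The end of an integration may not be a steady state.
3. Repeat from several guesses. Mutual repression can give multiple roots, so identify the stable Otx2-high and Gbx2-high solutions. Flag sets lacking either, and keep them in your denominator.
4. Assign each solution to its observed territory, including the band cells within it. Never reuse one set's values for another, because they would be out of balance with its rates.
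5. Seed Wnt1 and Fgf8 at their scaled maximum in their bands. Leave at zero anything truly absent or whose induction you are testing.
6. Optionally, balance transport and decay of the secreted proteins with their sources held fixed. Expect this to matter much less.
7. Check whether each set could hold the pattern by comparing steady regulator levels with their half-maximal constants. Levels should exceed K where a regulator must act and fall below it where it must not. If many sets pass but fail in simulation, suspect the start.
8. Simulate the same sets from both starts and report both fractions.

The default can cost several-fold in success rate, although that estimate comes from one fly segmentation model. Step 8 gives the size for yours. Remember that a steady background is approximate, and that beginning closer to the answer makes success easier.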